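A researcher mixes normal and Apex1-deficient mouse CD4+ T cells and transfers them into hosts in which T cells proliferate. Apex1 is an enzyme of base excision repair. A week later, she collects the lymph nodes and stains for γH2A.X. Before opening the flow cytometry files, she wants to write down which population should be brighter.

**Where does "less repair, so brighter knockouts" go wrong?**
It reverses the likely order. Expect wild-type above knockout, because healthy proliferating T cells stain strongly.

**Why would damaged cells be dim?**
γH2A.X reflects signaling at breaks and stressed replication forks. Without Apex1, abasic sites accumulate uncut, and cells divide less and die more, all of which plausibly lowers the signal.

**What should she measure?**
She should quantify abasic sites with an aldehyde-reactive probe and apoptosis with annexin V. Results differ between laboratories, so she should also confirm the staining order within each host.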